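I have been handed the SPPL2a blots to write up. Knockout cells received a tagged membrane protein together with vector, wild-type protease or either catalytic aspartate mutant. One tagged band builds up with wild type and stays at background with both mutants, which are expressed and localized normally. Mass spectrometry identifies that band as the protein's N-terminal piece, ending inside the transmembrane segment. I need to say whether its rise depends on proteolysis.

A hasty call for more mutants would mistake a cleavage product for a protected partner. Aspartate mutants can mislead when an intact protein accumulates, because the same residues may bind and shelter it without cutting. In that case I would add an inactive PAL-motif mutant that keeps both aspartates, and measure binding. My band, however, is a fragment ending within the membrane, so it exists only after a cut. The usual comparison is appropriate. I will normalize to loading, summarize the replicates and report SPPL2a-dependent cleavage.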